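In Raman spectra of bone, the ν2 phosphate band has a shoulder near 393 cm⁻¹, spanning about 380–410 cm⁻¹, that comes from the organic matrix. Integrating the whole band therefore counts matrix as mineral, raising mineral-to-matrix ratios and lowering carbonate-to-phosphate ratios. Anchoring a baseline on the shoulder can instead subtract real phosphate signal.

Leave the shoulder out of the phosphate area. A recommended way is to fit it separately:

1. Correct the background without placing a baseline anchor within 380–410 cm⁻¹.
2. Starting with an averaged spectrum, fit 375–500 cm⁻¹ with four Gaussians for the phosphate band and a fifth near 392 cm⁻¹ for the shoulder.
3. Sum only the four phosphate areas.

A simpler option is to integrate only 410–460 cm⁻¹. This avoids the shoulder, but organic signal also lies beneath the band, amounting to roughly 15% of that window's area in bovine cortical bone. Do not treat that figure as a correction factor. The fit may also count this underlying signal as phosphate, and neither recommendation rests on a side-by-side comparison.

If your existing ratios include the shoulder, check your most and least mineralised samples. Calculate each ratio from one fit, with and without the fifth Gaussian, because simply narrowing the window also removes phosphate. As a control, fit deproteinised bone identically, and revise the baseline or fit if its fifth area is not near zero. If the ratios shift by more than repeat scatter, reprocess every sample. Otherwise, the shoulder matters little, although organic signal beneath the band may still bias them.

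The shoulder is established in bovine cortical bone and in human maxilla and femur with 633 nm excitation, and the fit describes averaged, high-resolution spectra. Look for the overlap in newly formed or diseased bone, in dentine and with other lasers too, and confirm that the fit is stable before applying it to noisy or coarser spectra.

Direct ν2 integration remains right for pure synthetic hydroxyapatite, and thoroughly deproteinised bone needs no organic Gaussian. If you only need to show that mineral is present, the strong ν1 phosphate peak near 960 cm⁻¹ is enough. When you use ν2 area to quantify mineral in whole bone, keep the shoulder out of both the baseline and the phosphate area, and treat every sample the same way.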